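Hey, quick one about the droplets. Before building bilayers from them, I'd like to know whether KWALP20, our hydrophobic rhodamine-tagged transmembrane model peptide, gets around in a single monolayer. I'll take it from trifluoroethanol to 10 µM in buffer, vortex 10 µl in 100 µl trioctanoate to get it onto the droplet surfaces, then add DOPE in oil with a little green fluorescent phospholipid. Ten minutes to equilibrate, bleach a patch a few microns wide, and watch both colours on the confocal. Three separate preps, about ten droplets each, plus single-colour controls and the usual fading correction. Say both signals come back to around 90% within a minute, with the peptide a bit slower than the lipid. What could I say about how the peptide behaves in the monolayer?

The thing I'd ask of any recovery at a droplet surface is whether the fresh fluorescence came in sideways or arrived from the bulk. For bulk exchange to give you 90%, nearly all the bleached peptide would have to leave the interface and be replaced within a minute. That's very unlikely for KWALP20. Its hydrophobic core makes leaving for water costly, and its charged lysines make leaving for oil costly, so it should stay put on that timescale. Fresh peptide simply piling on top won't explain it either, since that would brighten the unbleached surface too.

The timing also suits lateral movement. With a rough diffusion coefficient of 1 µm²/s, a patch a few microns wide refills in seconds, comfortably inside your minute. A helix dragging through the lipids and oil could well lag a little behind a phospholipid. Your controls cover bleed-through and fading, and three preps show whether the result repeats.

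So you could say that KWALP20 diffuses laterally in the DOPE monolayer on trioctanoate, somewhat more slowly than the lipid probe, with a mobile fraction of about 90%. The lipid recovery shows that the monolayer itself is fluid, and there's no sign of a substantial pool of peptide stuck in immobile aggregates.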